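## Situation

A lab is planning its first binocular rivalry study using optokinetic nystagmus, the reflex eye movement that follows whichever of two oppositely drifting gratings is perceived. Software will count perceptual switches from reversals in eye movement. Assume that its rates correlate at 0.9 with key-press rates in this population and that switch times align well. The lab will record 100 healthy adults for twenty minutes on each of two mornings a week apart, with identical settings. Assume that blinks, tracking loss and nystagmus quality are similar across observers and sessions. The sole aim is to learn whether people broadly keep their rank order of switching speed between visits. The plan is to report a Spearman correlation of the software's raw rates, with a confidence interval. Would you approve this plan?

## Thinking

The claim at stake is modest, namely that people who switch quickly on one morning tend to do so a week later. A Spearman correlation asks exactly that, so I need to see whether anything could manufacture or conceal the agreement.

My main suspicion would be that the software measures a stable property of people's eyes. Someone who blinks often or has weak nystagmus might collect false reversals at both visits and look reliable for the wrong reason. But blinks, tracking loss and nystagmus quality are similar across observers and sessions. The rates also correlate at 0.9 with key presses in this population, and the switch times align. That leaves little room for an ocular artefact to drive the ranking.

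Could raw rates mislead because some people supply less usable recording? Equal durations and similar tracking loss dispose of that. Switching rates are often skewed, but ranks are unaffected by skew. Familiarity might speed everyone up on the second visit, yet a shared shift preserves the order, and if people change by different amounts, that is part of the instability the lab wants to measure. Morning sessions with identical settings already limit differences in time of day and stimulus.

Precision also looks adequate. Rivalry typically switches every few seconds, so twenty minutes should provide hundreds of events per person. With 100 people, a correlation of 0.7 would have a 95% interval of roughly 0.6 to 0.8, narrow enough to distinguish broad stability from weak agreement. Stable differences in attention or eyesight might contribute to the ranking, but they would help explain why people keep their places, and the lab makes no claim about cause.

None of these objections survives the stated conditions and the limited aim. I cannot know how high the correlation will be, but I am confident that it will answer the question. I would approve the plan as written.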